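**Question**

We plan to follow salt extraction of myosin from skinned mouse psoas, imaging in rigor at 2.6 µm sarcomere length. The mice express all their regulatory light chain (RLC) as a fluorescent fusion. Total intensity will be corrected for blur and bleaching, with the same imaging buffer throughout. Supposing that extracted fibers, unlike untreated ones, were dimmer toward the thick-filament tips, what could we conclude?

**Model answer**

Weak signal from a crowded region can mean that something applied failed to get in. Bacterial curli fibers in gut tissue, for example, can escape detection, possibly because debris shields them from the acid that releases their subunits. Similarly, RLC exchanged into rigor muscle can favor the central P-zone, probably because it lies largely outside filament overlap. Findings vary among labs, so anyone using exchange should check.

That bias requires label to travel in from the bath. These fibers were built with tagged RLC, and have no unlabeled copies to replace. Brightness can therefore be read as amount in the ordinary way, and we would conclude that extraction removed RLC preferentially toward the tips.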